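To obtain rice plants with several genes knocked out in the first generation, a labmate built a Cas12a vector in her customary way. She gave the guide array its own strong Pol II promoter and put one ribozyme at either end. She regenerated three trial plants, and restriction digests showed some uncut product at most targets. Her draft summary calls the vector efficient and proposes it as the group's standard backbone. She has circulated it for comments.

These digests show only that the vector is not a gross failure. Uncut product can come from monoallelic or chimeric plants, and three plants cannot establish how often every allele is hit. With this architecture, expect fully biallelic lines to be a minority. Strong expression and the enzyme's own processing do not make individual ribozymes dispensable in rice.

The better candidate for a standard backbone keeps her dedicated promoter and places a hammerhead before, and an HDV ribozyme after, every crRNA. She can chain those units by Golden Gate cloning. The nuclease must stay in its own Pol II cassette, since the same units perform less well on a shared transcript.

That preference comes from a narrow range of guides, and other groups have had mixed outcomes, so she should verify it. She should put the same spacers in both backbones, raise at least 30 independent lines from each, and use amplicon sequencing to classify sites as wild type, monoallelic, biallelic or chimeric. We should adopt whichever gives the larger share of lines biallelic at every target.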